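# Verifying lentiviral integration in schistosome larvae

In intact schistosome larvae, reverse transcriptase and integrase inhibitors do not detectably lower the lentiviral provirus PCR signal. The usual drug control therefore suggests failed transduction, even though sequencing of drug-free larvae shows integration. Your best bet is a heat-inactivated vector control plus junction sequencing, a workable approach that needs no drug delivery.

The worms may exclude or export the drugs, or fail to activate AZT. Alternatively, some cDNA may form inside particles before entry, and host repair may insert it without integrase.

In human cells, expect AZT and nevirapine to suppress viral protein output. That is not a like-for-like comparison with DNA measured in worms, because the readout and timing, as well as the host, could explain the difference.

1. Compare active, DNase-treated vector with a matched dose heated at 65°C for two hours. Measure early and late vector cDNA at 24–48 hours, and expect the heated group to be near background. Heating can also block entry, so it cannot exclude DNA delivered by intact particles.

2. Preamplify between the vector and abundant host retrotransposons with two independent anchor sets, then run vector-specific qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.

3. Sequence vector–genome junctions. Require the vector end plus at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

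4. Count separately the junctions where the long terminal repeat's final CA directly meets host DNA, the signature of integrase. Expect roughly one in ten to qualify. The rest could reflect integrase events with unclear boundaries, host repair or library artifacts.

If you include inhibitors, test the same drug and vector stocks in mammalian cells with the same PCR readout, and drop the larval drug control if only the mammalian signal falls. If the larval signal persists with heated vector or yields no junctions, first suspect plasmid carryover or unintegrated DNA.

The insensitivity is known for cultured *Schistosoma mansoni* schistosomula given high-dose VSV-G-pseudotyped HIV-1 NL4-3 after 24 hours in 10 μM AZT, 10–50 μM nevirapine or 100 μM of the integrase inhibitor 118-D-24. Check before relying on inhibitor controls with other drugs, vectors, life stages, worm species or dissociated worm cells. They remain appropriate in mammalian cultures.

By default, base integration claims in larvae on a heat-sensitive signal together with CA junctions, and report those junctions separately from other junctions and total PCR signal.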